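When does a faint signal mean little material? I've been reading about mouse TMC1, a channel protein that reaches the cell surface yet takes up little of the biotin used to label surface proteins. Its outward lysines, where biotin attaches, probably lie against the membrane or are tied up in salt bridges.

Lipids spotted on a membrane can likewise seem not to bind a protein if blocker goes on first, possibly because it covers their small head groups. Both assays count only what a reagent can reach. Now for my porin.

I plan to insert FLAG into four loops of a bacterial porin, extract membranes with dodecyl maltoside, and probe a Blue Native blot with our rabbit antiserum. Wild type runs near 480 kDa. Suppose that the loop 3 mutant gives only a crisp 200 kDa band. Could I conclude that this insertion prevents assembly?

I'd be judging presence by binding again. My epitopes correspond to the lysines and head groups, and neighbouring subunits might cover those that the insertion leaves intact. The small species could stain well while the large one goes unseen, and I'd blame a harmless insertion.

Even polyclonals can miss a tagged mutant's full-size complex, though masking is only one explanation, so I could write only "not detected". I'll probe duplicate blots of one extract with antiserum and anti-FLAG. Since anti-FLAG can fail too, I'll also look for wild-type conductance in bilayers. I'll claim impaired assembly or stability only if both probes show just smaller forms and function changes accordingly.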